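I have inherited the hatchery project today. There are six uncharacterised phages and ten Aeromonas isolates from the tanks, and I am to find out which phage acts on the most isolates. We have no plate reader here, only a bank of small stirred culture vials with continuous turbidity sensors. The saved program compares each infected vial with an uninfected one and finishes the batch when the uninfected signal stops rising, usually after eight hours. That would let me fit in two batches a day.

The automatic stop is the setting I have to change. Some phages lyse only once the uninfected culture has reached stationary phase, and that timing would matter in a vial just as in a microplate. With the saved program, such a phage would look inert, and I would have no later readings to reveal the mistake. I will accept one batch a day and record a full 24 hours for every pair.

First I need a dilution series to check that the sensors respond proportionally across the densities I expect. Then I will infect exponential cultures at the equivalent of OD600 0.1 with about one phage per ten cells, logging every 15 minutes. Each batch gets replicate uninfected vials of the same isolate.

After subtracting the medium signal, I will integrate turbidity over 0–24 hours and divide the infected area by the uninfected area. Anything under 0.8 is a provisional hit, as long as my control vials agree much more closely than that. The number of hits gives each phage's rank.

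The hatchery will also care about speed. I can give that its own column, using the time when the running area ratio first passes below 0.8.

I will also calculate what the old stopping rule would have said and examine any disagreements, separating delayed clearing from early clearing followed by recovery. A trace still sinking against its control at hour 24 calls for a longer pilot.

Hits need confirming with purified phage dilutions on lawns, in 0.3% top agar if plaques are hard to see. I will send promising phages for sequencing early to exclude temperate ones, and keep any slow phage that reaches isolates the others miss.

I do not know that any of these six lyse late. The evidence is narrow and comes from Pseudomonas jumbo phages. Recording the whole day is how I will find out.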